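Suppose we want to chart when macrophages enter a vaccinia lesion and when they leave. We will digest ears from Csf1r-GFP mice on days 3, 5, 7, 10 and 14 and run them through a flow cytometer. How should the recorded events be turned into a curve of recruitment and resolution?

The natural first move is to plot all GFP+ cells. But every fluorescent cell contributes, so:

GFP+ total = GFP+Ly6G- cells + GFP+Ly6G+ cells.

In ears infected with one or more vaccinia strains, the second term rises after the monocytes and becomes the largest reporter-positive population beyond day 7. The sum hides that handover. Requiring F4/80 or CD68 cannot isolate the first term, because both populations stain on day 5.

We must therefore measure each term. Stain for Ly6C and Ly6G, gate live CD11b+ singlets lacking CD19, CD90 and NK1.1, and draw separate Ly6C+Ly6G- and Ly6C+Ly6G+ curves through day 14.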